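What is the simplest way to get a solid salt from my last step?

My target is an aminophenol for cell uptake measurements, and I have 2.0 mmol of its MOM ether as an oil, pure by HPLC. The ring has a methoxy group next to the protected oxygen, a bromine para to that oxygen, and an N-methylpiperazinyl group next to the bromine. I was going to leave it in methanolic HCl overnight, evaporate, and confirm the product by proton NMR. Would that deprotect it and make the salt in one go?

You can do both at once, but make the hydrobromide. On a ring like yours, HCl can give a mixture of the target, the compound with no bromine, and the compound with chlorine where bromine used to be. The last may follow your product through purification, and it has the same aromatic splitting, so your NMR could look reassuring.

The likely reason is that the para hydroxyl and ortho amine let acid protonate the brominated carbon, after which halide pulls the bromine off. In HCl, that creates a chlorinating agent. In HBr, it creates Br₂, which can put the correct halogen back. Changing the acid addresses the cause, so do that before experimenting with colder or shorter runs.

This advice has not been tested widely, and the mechanism is not established. Scale the following amounts down for a trial before using all your oil.

1. Start from the free base, since a hydrochloride would bring chloride along. Do not add anisole or a similar electron-rich scavenger, as it could steal the bromine.
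2. Take up 2.0 mmol in 20 mL of dry methanol and cool the flask to −60 °C.
3. In the hood, add 0.60 mL of acetyl bromide dropwise. This generates about 4 equivalents of HBr and gives off heat.
4. Keep it stirring cold for half an hour, then give it about 12 hours at room temperature.
5. When the starting material has disappeared, evaporate under vacuum to get the salt. Skip the aqueous workup.
6. Submit the crude for LC-MS. Your product shows a 1:1 doublet. Subtract 44 from its lighter peak to find any chloride, a 3:1 doublet, and subtract 78 to find any debrominated material.
7. Obtain elemental or halide analysis before working out doses for your cells. The nitrogen attached to the ring can take a proton too, so do not assume a monohydrobromide.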